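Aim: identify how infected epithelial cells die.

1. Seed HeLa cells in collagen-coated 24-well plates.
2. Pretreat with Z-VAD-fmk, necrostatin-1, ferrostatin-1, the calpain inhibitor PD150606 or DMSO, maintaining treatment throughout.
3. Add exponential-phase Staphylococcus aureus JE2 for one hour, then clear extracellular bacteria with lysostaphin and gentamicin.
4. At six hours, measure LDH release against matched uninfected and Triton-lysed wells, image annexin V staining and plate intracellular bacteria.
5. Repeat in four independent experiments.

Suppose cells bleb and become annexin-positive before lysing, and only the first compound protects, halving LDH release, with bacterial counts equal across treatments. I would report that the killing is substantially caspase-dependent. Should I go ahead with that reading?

The caspase assignment rests mainly on Z-VAD-fmk, so I want to know what else could explain its protection. Equal bacterial counts argue against reduced invasion or growth. Lysostaphin and gentamicin limit continued toxin production outside the cells, and matched uninfected and Triton wells account for drug toxicity and differences in releasable LDH. The protection itself is probably real.

Its target is less certain. The fluoromethyl ketone reacts with active-site cysteines, and Z-VAD-fmk can inhibit papain-like proteases, including cathepsins, as well as caspases. JE2 brings its own papain-like enzymes, the staphopains, and staphopain A can contribute to killing epithelial cells from within. The drug might therefore block a host cathepsin or a bacterial protease without changing colony counts. I do not know whether it would inhibit staphopain sufficiently at the dose used, but nothing here excludes that.

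Do the other observations settle it? The failure of PD150606 weighs somewhat against calpain, but says nothing about cathepsins or staphopains. Necrostatin-1 and ferrostatin-1 address different pathways altogether. Blebbing and annexin staining before lysis fit apoptosis, yet calcium entry after membrane injury can produce both without caspases. Even detecting caspase cleavage would show only that the enzymes were activated, leaving open whether lysis required them. A second peptide inhibitor would help, but could share some unwanted targets.

I would hold back the caspase claim and add one test: repeat the infection, with and without Z-VAD-fmk, in HeLa cells lacking caspases 3 and 7 alongside their parental line. If the knockout reproduces the protection and the drug adds little, the reading is well supported. If the drug still protects, another caspase or a different protease is implicated. I am fairly sure the risk of misattribution warrants this, and until then I would describe the killing as partly sensitive to Z-VAD-fmk.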